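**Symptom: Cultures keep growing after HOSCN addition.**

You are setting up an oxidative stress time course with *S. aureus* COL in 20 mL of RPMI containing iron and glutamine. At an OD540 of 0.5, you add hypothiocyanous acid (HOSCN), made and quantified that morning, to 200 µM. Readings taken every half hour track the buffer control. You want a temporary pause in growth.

The usual response is to remake the stock and keep RPMI, assuming that broth would quench HOSCN. That assumption ranks the media backwards, because COL is more sensitive in LB. Expect roughly 135–250 µM to pause LB cultures for one to two hours while barely affecting supplemented RPMI cultures.

Test 250 µM from one batch in both media at equal density, with buffer controls. If only LB stalls, switch to LB and titrate around 175 µM. If neither stalls, check the stock. The cause is unknown, and other strains need their own check.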